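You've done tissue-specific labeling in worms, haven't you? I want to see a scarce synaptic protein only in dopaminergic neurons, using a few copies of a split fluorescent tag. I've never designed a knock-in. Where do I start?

Start by knocking GFP11 repeats into the endogenous gene and supplying GFP1-10 from the dopaminergic dat-1 promoter. I have no bench experience of my own, but this is an established worm approach, published as NATF.

1. Check expression in CeNGEN and isoforms in WormBase. Choose a shared terminus, avoiding signal peptides and C-terminal PDZ-binding motifs. The tag must face the cytosol.
2. Look for a dat-1 GFP1-10 strain at the CGC, or make a single-copy insertion, since arrays are mosaic. Include a red neuronal marker.
3. Use CRISPOR to choose a guide cutting within about 10 bases of the site.
4. Order a single-stranded donor with three or four copies, short linkers and 35 to 50 base arms. Vary codons between repeats and silently disrupt the guide target.
5. Inject 20 to 30 young adults with Cas9 RNP, donor and a rol-6 marker. Screen about 50 to 100 F1s from roller-rich plates by PCR, after they lay eggs.
6. Sequence homozygotes, outcross twice, cross in the driver and check for the gene's mutant phenotype.

Image beside driver-only worms, because gut granules can mimic puncta. Crossing to a pan-neuronal GFP1-10 strain helps test whether the tag works.

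If the signal is too faint, go to seven copies. If the repeats disturb the protein, try a FLP-dependent full-length GFP knock-in.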